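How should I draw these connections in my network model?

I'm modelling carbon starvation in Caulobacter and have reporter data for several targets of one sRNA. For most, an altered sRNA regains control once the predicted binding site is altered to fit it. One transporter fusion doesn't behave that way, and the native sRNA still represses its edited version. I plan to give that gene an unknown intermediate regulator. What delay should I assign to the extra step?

One stretch of an sRNA can pair with two places in the same mRNA, so your data don't yet justify an intermediate. An unedited second site could both prevent rescue and sustain native repression.

Mask the predicted site and search the transporter's leader and early coding sequence for other complements to the altered stretch, including weak ones with wobble pairs. Compensate the candidates individually and jointly, then test each fusion with both sRNAs against its own empty-vector control. If joint editing switches specificity, draw a direct connection. Meanwhile, mark it unresolved.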